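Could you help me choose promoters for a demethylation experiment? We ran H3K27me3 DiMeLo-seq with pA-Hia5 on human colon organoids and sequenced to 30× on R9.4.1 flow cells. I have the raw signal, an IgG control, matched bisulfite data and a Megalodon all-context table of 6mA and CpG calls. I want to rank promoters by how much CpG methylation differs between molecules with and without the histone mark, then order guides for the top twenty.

Recall the CpGs before ranking anything. Megalodon's all-context model loses much of its CpG accuracy near 6mA, and 6mA is what defines your two groups. A promoter could top your list simply because its marked molecules were misread. Hidden Markov model callers stay accurate on such reads, even without modelling 6mA.

1. Basecall with Guppy's standard high-accuracy model and align with minimap2.
2. Run `nanopolish index` and `nanopolish call-methylation`, or call CpGs with nanoHiMe. This replacement matters most.
3. Use the log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Count values of at least 1.5 as methylated and at most −1.5 as unmethylated, dropping the rest. Tightly spaced promoter CpGs will share a call.
4. Score 6mA separately with nanoHiMe in windows of about 50 bp, since narrower ones are less accurate.
5. Try 6mA cutoffs around a stringent starting LLR of 32. At each, compare the fraction of positive windows within peaks in antibody and IgG samples, balancing that ratio against sensitivity.
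6. Join the calls by read identifier and position, and classify molecules at each promoter by their 6mA windows.
7. Compare pooled CpG fractions with bisulfite values inside and outside H3K27me3 domains, using both correlation and mean signed difference. A genome-wide correlation near 0.9 is reasonable at your depth, but can conceal local errors.
8. For each promoter and group, calculate methylated calls divided by confident calls. Rank by the difference between groups, taking account of how few reads each may contain.

Do not try to rescue the old table with an offset, because the direction of its error is not established. The evidence for this weakness is narrow and comes from nanoHiMe's developers, so look at the bisulfite check before ordering guides.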